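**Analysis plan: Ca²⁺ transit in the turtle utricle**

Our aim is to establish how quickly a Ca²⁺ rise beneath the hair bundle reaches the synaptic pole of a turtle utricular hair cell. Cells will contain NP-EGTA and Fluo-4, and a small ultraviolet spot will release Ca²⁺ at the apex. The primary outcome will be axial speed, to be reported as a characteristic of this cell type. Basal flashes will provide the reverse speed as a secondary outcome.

Delivering the reagents through a whole-cell pipette is customary, but it also exchanges solutes with the cytosol. In young rodent outer hair cells, apex-to-base spread is about three times slower after whole-cell loading than in intact cells loaded with AM esters. For turtle cells, we will therefore treat loading as a possible influence on speed.

We will plot ΔF/F₀ against axial position and time, and divide the distance the front travels by its transit time. Both outcomes will come exclusively from unpatched cells incubated with NP-EGTA AM and Fluo-4 AM.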